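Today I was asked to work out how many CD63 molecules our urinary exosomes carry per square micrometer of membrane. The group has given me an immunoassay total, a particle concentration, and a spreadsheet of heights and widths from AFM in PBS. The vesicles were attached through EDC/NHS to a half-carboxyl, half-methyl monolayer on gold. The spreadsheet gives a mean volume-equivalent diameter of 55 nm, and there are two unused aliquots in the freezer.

I need molecules per vesicle divided by mean area, πd², so halving the diameter would quadruple my answer. That mounting chemistry can cause about that much undersizing. The spreadsheet allows for flattening, but if large vesicles burst or never attached, I would be dividing the whole stock's CD63 by the area of small survivors.

I'll therefore remeasure first. I would have expected a polycation to spread membranes more, yet poly-L-lysine with glutaraldehyde tends to retain more vesicles and leave them taller. Fresh mica gets 0.01% poly-L-lysine, 0.2% glutaraldehyde, and then exosomes in amine-free buffer, each for 30 minutes followed by a PBS rinse.

From about 100 particles imaged wet, I'll take height H and tip-corrected width D and calculate d = (D²H)^(1/3). If H/D falls with d, the bigger ones are flattening more.

Support for this surface preference is slim, so the second aliquot goes to electron microscopy. I'll average πd² over individual vesicles from whichever surface matches it better, and only then calculate the density.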